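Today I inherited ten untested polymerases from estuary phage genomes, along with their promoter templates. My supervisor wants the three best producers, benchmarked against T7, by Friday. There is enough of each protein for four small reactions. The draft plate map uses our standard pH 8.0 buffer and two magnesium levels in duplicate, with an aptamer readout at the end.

I would rather spend those wells on pH. If an enzyme peaks around 6.5, our buffer could hide half to five-sixths of its output, and I would wrongly reject it. Going down to 7.0 might barely help. I don't know how common this is, since the evidence is sparse, so I'll check all ten.

I'll run duplicates at 6.5 in MES and 7.5 in HEPES, with T7 alongside. After diluting everything into identical neutral dye buffer and subtracting blanks, I'll score each enzyme's better mean against T7's better mean. Magnesium can wait.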